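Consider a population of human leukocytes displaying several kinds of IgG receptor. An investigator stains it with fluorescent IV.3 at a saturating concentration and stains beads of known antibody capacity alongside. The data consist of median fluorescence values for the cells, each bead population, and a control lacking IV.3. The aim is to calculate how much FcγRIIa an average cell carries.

Fluorescence measures bound antibody, wherever it sits. Fitting log bead capacity against log fluorescence therefore converts a cell's signal into total sites:

S = B + pA + fI.

Here B is background, A and I are the FcγRIIa and FcγRIIb sites, and p and f are the fractions of each that IV.3 occupies.

Counting requires p to approach 1. However, IV.3 only prefers FcγRIIa, so saturation also makes f appreciable. Subtracting the converted control leaves A + fI, with a relative error of fI/A. This is small for monocytes but potentially large for basophils. Dilution lowers p, and generic Fc block leaves f intact because this binding is through the antigen-binding site.

The remaining option is to make FcγRIIb unavailable. Incubate cold cells with unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes, then add IV.3 without washing. Now S − B approximates A, in antibody-binding sites. Since I varies between samples, every measurement tube needs the block.

Laboratories differ on how large f is. Check yours by confirming that 2B6 removes B-cell staining while leaving monocytes essentially unchanged.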